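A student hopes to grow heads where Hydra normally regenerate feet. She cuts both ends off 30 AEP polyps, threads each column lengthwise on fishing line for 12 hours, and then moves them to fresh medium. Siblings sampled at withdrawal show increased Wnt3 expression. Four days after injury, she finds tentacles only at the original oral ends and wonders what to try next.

**Did the Wnt increase predict extra heads?**

No. Basel, 105 and AEP all induce Wnt genes, but only Basel and 105 form ectopic heads after transverse impalement.

**Which animals should she use?**

She should use Basel, keeping AEP alongside because its failure with lengthwise threading is expected but unconfirmed.

**Will changing strain suffice?**

No. The regenerating oral end suppresses aboral heads even in responsive animals. She must cut off the oral half after the 12 hours of threading, then count aboral tentacles on day four.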